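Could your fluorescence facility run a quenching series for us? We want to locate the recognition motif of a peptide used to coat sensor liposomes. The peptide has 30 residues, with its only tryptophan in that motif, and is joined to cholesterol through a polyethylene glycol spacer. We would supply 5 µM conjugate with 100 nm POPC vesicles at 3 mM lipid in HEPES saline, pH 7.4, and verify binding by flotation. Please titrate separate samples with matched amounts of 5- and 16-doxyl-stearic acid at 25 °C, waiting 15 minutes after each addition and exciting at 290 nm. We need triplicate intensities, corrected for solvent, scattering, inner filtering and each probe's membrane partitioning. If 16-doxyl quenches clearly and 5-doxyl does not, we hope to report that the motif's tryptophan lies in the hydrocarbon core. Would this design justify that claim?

Your corrections cover the usual ways of mistaking lost light for quenching, and the partitioning correction deals with one probe simply being more abundant in the membrane. With 600 lipids per conjugate, crowding should be minor, and fifteen minutes is ample for fatty acids to enter a fluid bilayer. I would trust the intensities. Flotation, however, says nothing about the motif, because cholesterol could hold the conjugate on a vesicle while the peptide sits in water at the end of its spacer.

The claim therefore rests on where the two nitroxides meet the tryptophan. The 5-doxyl group is held fairly near the interface by the neighbouring carboxyl group. The 16-doxyl group is a somewhat polar label near the end of a flexible chain, so it samples many depths and can bend back to the surface. A fatty acid can also associate directly with a hydrophobic patch on a peptide. Knowing how much probe is in the membrane corrects for neither behaviour.

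What would a buried tryptophan do? Each leaflet's hydrocarbon layer is only about 1.5 nm thick, and nitroxides quench over distances approaching a nanometre. Allowing for molecular motion, I would expect both probes to quench it, with 16-doxyl doing so more strongly. No quenching by 5-doxyl would therefore make me uneasy. It could mean that the motif lies outside the bilayer, where only the more mobile label reaches it. You would then report deep burial for a motif that is actually available to bind its target, and triplicates would faithfully reproduce the error.

These locations differ in their exposure to water, which we can test. A tryptophan in the core should emit at distinctly shorter wavelengths and be shielded from a dissolved quencher.

So this design alone would not justify the claim. We can run your series with two additions, full emission spectra and an acrylamide titration, each comparing the bound conjugate with unanchored peptide in buffer. I cannot predict the location, but I would support burial only if both agree with it.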